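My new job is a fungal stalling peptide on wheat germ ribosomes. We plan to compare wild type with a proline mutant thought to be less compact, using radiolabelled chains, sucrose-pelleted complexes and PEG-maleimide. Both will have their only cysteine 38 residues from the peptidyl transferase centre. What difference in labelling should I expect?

I'd be comparing fractions across samples that may differ in more than the property of interest. Anything else feeding a score can invent a difference or erase one. Antibody-coating scores for gut bacteria, for instance, can move with unequal sequencing depth, possibly because shallow libraries lose rare variants.

Here the extra quantity would be the ceiling on labelling outside the tunnel. Extension ought to raise exposure, yet extended versions of one bacterial arrest peptide top out near 25%, against 40–50% for its compact wild type. For wheat germ that's only a suspicion, but my mutant could label less and be wrongly called more compact.

I won't predict from position 38, then. I'll scan both chains from 20 to 45 in five-residue steps, going further if I lack a floor or plateau. That should show whether the ceilings differ. Then I'll compare where each falls to half its own plateau. The extended chain should cross nearer the transferase centre.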